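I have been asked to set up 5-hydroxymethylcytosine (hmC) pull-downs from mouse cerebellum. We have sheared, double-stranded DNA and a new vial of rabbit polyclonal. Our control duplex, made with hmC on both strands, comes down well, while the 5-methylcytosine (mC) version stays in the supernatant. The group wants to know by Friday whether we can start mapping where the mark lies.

What have those controls actually tested? Each CpG has two cytosines, so hmC can face C, mC or hmC, and I have covered only the last. An antibody can bind hmC/hmC and hmC/mC yet barely bind hmC/C, even at high concentration. My clean mC control cannot exclude that, because mC can assist recognition while being poorly bound itself.

The comparison I need most is hmC/mC against hmC/C, with one hmC apiece. I will prepare these as otherwise identical single-CpG duplexes, alongside hmC/hmC, mC/mC and C/C, annealing with excess unlabelled strand. Single-stranded hmC DNA will be my positive control.

I will incubate 0.75 nM labelled probe with antibody at 1:100 and 1:200 and a few micromolar nonspecific duplex overnight at 4°C, then run a cold native gel. Across a titration, I will compare shifted/(shifted + free). This bias is known from just one polyclonal on short probes, so our vial needs its own measurement.

Since the group wants all hmC, I will denature before immunoprecipitation and include an IgG control, giving up information about the partner strand.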